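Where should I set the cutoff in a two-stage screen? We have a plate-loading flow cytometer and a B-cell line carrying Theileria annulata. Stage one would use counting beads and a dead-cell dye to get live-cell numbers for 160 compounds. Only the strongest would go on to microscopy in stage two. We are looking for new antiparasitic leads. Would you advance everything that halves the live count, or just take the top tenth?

Neither cutoff is safe, because both let host survival decide what reaches the microscope. Buparvaquone arrests or kills infected cells as it reduces their parasites, which makes this design tempting. However, MC2646 at 1 µM brings T. annulata load down about as far while infected B cells go on dividing normally for days. A compound like that would sit among your negatives, and stage two would never see it.

Send all 160 to microscopy, as follows.

1. Treat for 48 hours at 10 µM. Include vehicle and 50 ng/mL buparvaquone in each run.
2. Prepare the cells for imaging, using DAPI for DNA and anti-H3K18me1 for parasite nuclei.
3. Acquire 30 fields per condition, and count both parasite nuclei and host cells.
4. Divide the first count by the second. The fractional reduction is 1 minus the ratio of treated to vehicle nuclei per cell, and this is the number to rank on.
5. Bring back anything you have previously rejected on live counts. Score at least 50 cells per condition in each of three experiments.

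When both stains show fewer parasites and host numbers match vehicle, keep the compound. When parasites and hosts both decline, run a viability test on uninfected cells to look for toxicity, a job that suits your cytometer well. When parasite counts match vehicle and buparvaquone has lowered them, report no reduction at 10 µM and 48 hours. When buparvaquone fails as well, the run is inconclusive and must be redone.

This costs more staining and microscope time than your design, and it measures how many parasite nuclei remain without showing whether they are alive. If capacity is tight, spread the library over several batches, each with its own controls, and image every compound.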